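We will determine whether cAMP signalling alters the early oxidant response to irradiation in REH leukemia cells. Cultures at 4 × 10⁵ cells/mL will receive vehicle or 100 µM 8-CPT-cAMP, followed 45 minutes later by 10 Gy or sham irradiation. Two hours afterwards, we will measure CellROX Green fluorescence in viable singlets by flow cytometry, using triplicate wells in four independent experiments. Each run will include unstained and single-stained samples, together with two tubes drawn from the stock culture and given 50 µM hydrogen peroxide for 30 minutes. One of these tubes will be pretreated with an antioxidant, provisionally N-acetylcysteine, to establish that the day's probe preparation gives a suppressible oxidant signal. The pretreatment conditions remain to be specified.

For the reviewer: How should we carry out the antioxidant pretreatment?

The two peroxide tubes have a narrow job, which is to show that the day's CellROX Green responds to an oxidant and that the response can be suppressed. N-acetylcysteine left in the medium may consume some peroxide before it enters the cells. That would confound a claim about intracellular antioxidant defences, but no such claim is being made. Less peroxide should mean less oxidised probe wherever the scavenging occurs, so a washout would add handling and cell loss while probably weakening the control.

The viability gate could mislead if peroxide killed the most oxidised cells and left only dim ones to compare. However, extensive membrane failure is unlikely after only 30 minutes at 50 µM, so I expect most responding cells to remain in the gate. The stock culture may also be denser than the experimental wells and clear peroxide faster, but both tubes share that density and are judged against each other. Neither is used to calibrate the irradiation response.

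The reagent itself deserves more attention. Stored N-acetylcysteine solutions gradually accumulate the disulfide, so the nominal concentration can overstate the protective thiol remaining. A good probe preparation could then appear to fail. The free acid can also lower the pH of the medium at millimolar concentrations, particularly when added from a concentrated stock. This could stress the cells and alter fluorescence in the pretreated tube alone, which the paired design would not correct.

I recommend pretreating with 5 mM N-acetylcysteine for 60 minutes at 37 °C in the usual culture medium, with the partner tube receiving the same volume of vehicle. Add peroxide to both without washing, then stain and acquire them as for the experimental samples. I am fairly confident that this will give clear suppression, although it need not be complete. The only two precautions are to dissolve the N-acetylcysteine fresh on the day and to adjust the stock to about pH 7.4 with sodium hydroxide.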